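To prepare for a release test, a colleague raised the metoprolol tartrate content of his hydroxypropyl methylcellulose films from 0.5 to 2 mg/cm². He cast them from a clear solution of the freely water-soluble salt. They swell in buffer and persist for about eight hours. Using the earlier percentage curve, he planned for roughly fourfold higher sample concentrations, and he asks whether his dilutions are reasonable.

His plan is reasonable. Extra loading can lower released mass when amorphous nanoparticles of a poorly soluble drug supersaturate a persistent gel and apparently precipitate there. His salt is freely soluble, so that cause is absent at these loadings. He can estimate each concentration as measured payload per area × area × earlier fraction released ÷ buffer volume, then dilute into the calibration range. He should run the release test as planned, with his usual replicates, and has no reason to change the polymer.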